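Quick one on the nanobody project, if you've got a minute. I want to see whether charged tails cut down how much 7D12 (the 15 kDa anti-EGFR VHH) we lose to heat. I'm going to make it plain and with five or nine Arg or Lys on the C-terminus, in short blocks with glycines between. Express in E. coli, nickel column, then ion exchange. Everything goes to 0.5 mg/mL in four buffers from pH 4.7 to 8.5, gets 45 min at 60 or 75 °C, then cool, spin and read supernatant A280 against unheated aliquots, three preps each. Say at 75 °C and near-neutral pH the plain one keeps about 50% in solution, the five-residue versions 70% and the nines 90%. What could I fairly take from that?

If this result later proved misleading, the likeliest weak step would be treating everything left after the spin as intact nanobody. Unfolded monomer and small aggregates also absorb at 280 nm, and unheated aliquots cannot expose that. Charged tails could well keep some damaged protein dispersed, which would limit claims about activity while still being a real reduction in precipitation.

Another candidate is nucleic acid carried along by the cationic tails and remaining soluble after heating. To turn a true 50% into 90%, it would have to supply about 80% of the starting absorbance. That is implausible after ion exchange and would be obvious from A260/A280. The tails themselves add essentially no absorbance at 280 nm.

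Clipping of basic tails by E. coli proteases is also possible, but ion exchange should separate much of the shortened material, and any remainder would tend to understate the benefit.

The fair conclusion is that the tails reduce heat-induced precipitation of 7D12 at this concentration and pH, with nine residues better than five, cutting loss from 50% to 10%. Electrostatic repulsion between unfolded molecules is the likeliest reason. A higher melting temperature or retained function does not follow, and claiming recovery of working monomer would take size-exclusion chromatography and EGFR binding on the heated supernatants.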